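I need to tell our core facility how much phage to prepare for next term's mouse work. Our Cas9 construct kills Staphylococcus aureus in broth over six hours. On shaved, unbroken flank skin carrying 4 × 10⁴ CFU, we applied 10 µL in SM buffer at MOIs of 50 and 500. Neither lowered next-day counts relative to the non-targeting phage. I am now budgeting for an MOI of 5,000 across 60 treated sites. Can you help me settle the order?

Move the phage into a hydrogel and retest at an MOI of 500 before ordering more. Ten microliters of buffer is gone from skin in about 15 minutes, whereas your construct needs six hours even in broth. The bacteria must produce Cas9 and guide RNA after injection, and they probably need to stay hydrated to do so. Ten times more phage would dry just as quickly, so your counts cannot yet set the dose.

1. Obtain a sterile, water-based gel with no antimicrobial ingredients. Test that phage activity and bacterial viability hold up in it.
2. Set the dose from the burden at treatment: 500 × 4 × 10⁴ = 2 × 10⁷ particles per site. In 10 µL, that requires 2 × 10⁹ particles/mL.
3. Shortly before treatment, stir that volume gently into about 40 µL of gel. Prepare non-targeting and phage-free gels the same way, because wet skin can change growth by itself.
4. Under anesthesia, apply it with a positive-displacement pipette and spread it to the edges of the colonized area. Leave it wet, and recover the mice singly, away from loose bedding.
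5. Time how long the first few sites remain moist. If drying or grooming cuts this below six hours, add gel or a non-absorbent cover in all groups. Harvest bacteria from covers too.
6. Subtract the targeting group's mean log₁₀ CFU from the non-targeting group's within each vehicle. Keep both phages in SM buffer as a comparison, since the evidence for gel is slim and its benefit could also reflect retention.

If the reduction meets your goal, 60 sites need 1.2 × 10⁹ targeting particles, plus an allowance for losses and matching control phage. That is a tenth of your proposed order. Consider a higher dose only if killing remains poor on sites you know stayed moist.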